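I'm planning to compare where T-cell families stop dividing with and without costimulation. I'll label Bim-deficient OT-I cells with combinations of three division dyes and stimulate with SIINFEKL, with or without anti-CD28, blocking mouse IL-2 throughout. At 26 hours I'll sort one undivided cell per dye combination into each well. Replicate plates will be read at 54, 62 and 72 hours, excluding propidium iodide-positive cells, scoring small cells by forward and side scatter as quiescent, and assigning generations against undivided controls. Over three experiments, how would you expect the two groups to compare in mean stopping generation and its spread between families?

I'll follow a founder through to its score. At 26 hours most cells have yet to divide, so selecting undivided ones should exclude few fast families, and they have already had a day of costimulation. Bim deficiency then keeps most stopped descendants alive, and losing some at harvest matters little because relatives tend to stop together.

Could size mislead me? A newly divided cell is smaller than its mother, but a cycling blast remains much larger than a resting lymphocyte. The likelier error is a stopped cell that hasn't yet shrunk, which delays its scoring without changing its generation. Erasing the difference would require widespread miscalling about a generation early in the costimulated group, which seems unlikely.

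Families still cycling at 72 hours would be left out, trimming the upper tail. With IL-2 blocked, though, I expect only a few divisions, mostly within the time window and dye range.

I expect anti-CD28 to raise the mean stopping generation, by roughly one division. The absolute spread between families should probably widen too, because founders differ in how much they gain from costimulation, although that is less certain than the shift in mean. Within each family, cells should still stop in the same or adjacent generations.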